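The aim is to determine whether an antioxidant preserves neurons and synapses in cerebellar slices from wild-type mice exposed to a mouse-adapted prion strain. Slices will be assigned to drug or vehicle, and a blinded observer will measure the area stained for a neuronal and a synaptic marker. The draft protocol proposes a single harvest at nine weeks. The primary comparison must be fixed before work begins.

A nine-week result could dismiss a useful drug before there is any detectable damage to prevent. In CD1 slices given RML, prion load plateaus near day 77, yet marker loss emerges only around day 140, most likely reflecting replication at the live-mouse pace followed by lagging degeneration. We will check for a similar delay in two pilot preparations, staining untreated infected, uninfected-homogenate and known anti-prion treatment groups on days 84, 112, 140 and 168, with spares for later. We will try days 140–168 first, making day 168 primary if loss and rescue are confirmed.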